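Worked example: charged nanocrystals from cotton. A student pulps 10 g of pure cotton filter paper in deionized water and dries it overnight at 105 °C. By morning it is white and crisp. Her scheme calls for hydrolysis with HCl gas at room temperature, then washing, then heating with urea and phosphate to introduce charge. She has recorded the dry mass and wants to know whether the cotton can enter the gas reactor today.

It can. Overnight heating is inadequate when cellulose has been mixed with urea and phosphate and then meets HCl gas unwashed. Residual urea or its decomposition products appear to make such material blacken almost instantly and permanently, however white and dry it looks. Those mixtures need roughly two to three days at 105 °C, until their mass levels off.

This student's cotton has touched only water. Urea enters her scheme after the gas treatment, so there is none to remove now, and clean cellulose tolerates HCl gas at room temperature. Extra days in the oven would gain her nothing.

She should follow the ordinary procedure:

1. Blend the cotton and let it take up moisture from the room. About 6% is sufficient.
2. Expose it to HCl at about 1.1 bar for four hours, expecting it to retain roughly 0.07–0.08 g of acid per gram.
3. Flush the reactor before opening it, then wash the acid from the solid.

The hydrolyzed cotton can then go on to phosphorylation as planned.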